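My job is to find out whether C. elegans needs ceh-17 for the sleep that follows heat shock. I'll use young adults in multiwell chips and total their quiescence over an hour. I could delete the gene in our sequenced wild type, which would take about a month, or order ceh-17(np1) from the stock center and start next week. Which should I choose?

Ordering means borrowing a genome with a long past. Anything else lodged in it could push my readout around, and I'd blame the gene. I'm reminded of the yeast plasmid pESC-LEU, whose overlooked transfer RNA gene reportedly hampers insertion of a cross-linking amino acid, so that real protein contacts can go undetected.

The worm stock has its own stowaway, fln-2(ot611). During lethargus, the sleep before molting, this or another variant hides a quiescence deficit until the strain is outcrossed. I can't assume that happens after heat shock, but if it does, I'd dismiss a gene that matters.

I'll make the deletion and compare it with its parent, confirming fln-2 in both. If I add np1 as a second allele, I'll genotype it and the crossing males, backcross until I have np1 without ot611, and assay it beside the original stock. I'll also record lethargus and test whether longer motion bouts bring longer sleep bouts, since that defect shows in np1 with or without outcrossing.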